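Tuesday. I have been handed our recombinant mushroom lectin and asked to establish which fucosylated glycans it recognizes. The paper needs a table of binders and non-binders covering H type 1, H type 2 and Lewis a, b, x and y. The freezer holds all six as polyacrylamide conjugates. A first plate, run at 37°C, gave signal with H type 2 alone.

That table would make five negative claims from one presentation. Spacer, core sugars, density and adsorption vary between conjugates, so a real ligand could look blank. Even antibody staining would not tell me whether my lectin can reach it. Direct evidence for such misses is thin and does not make either carrier generally better, so I need to compare them myself.

The order matters most. I will get all six on human serum albumin too, plus both glycan-free carriers, and flag anything sold in only one form. I will record each product's full structure, spacer and loading, choosing versions with the precursor chain where possible, since truncated epitopes can fail.

Next I will coat both sets side by side at about 10 µg/ml, verify coating and titrate the lectin. Each reading gets its own carrier's background subtracted, and I will rank glycans only within a carrier. Everything runs at both 37°C and 4°C, since weak binding may appear only in the cold.

Then I want natural presentation, so I will try phenotyped secretor and nonsecretor saliva. Being a mixture, saliva can support an assignment but cannot prove it.

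To confirm positives, I will preincubate the lectin with soluble conjugate, starting near 400 µg/ml, alongside a non-binding conjugate as control. I could instead remove fucose enzymatically and verify its loss, remembering that blood group A can shield the underlying H fucose from fucosidase.

A reproducible, specific signal on either carrier goes in the table as binding, with carrier and temperature named. If the carriers disagree, I will show both values unaveraged and call it presentation-dependent. "No detectable binding" requires failure on both carriers at both temperatures with working controls. Any negative that rests on one carrier, or conflicts with saliva, stays unresolved.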